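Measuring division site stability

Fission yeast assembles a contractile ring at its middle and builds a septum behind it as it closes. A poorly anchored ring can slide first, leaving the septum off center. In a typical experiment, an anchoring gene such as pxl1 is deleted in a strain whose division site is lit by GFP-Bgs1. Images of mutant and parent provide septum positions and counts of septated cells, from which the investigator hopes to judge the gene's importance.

Most people would first subtract the parent's defect frequency from the mutant's, trusting the shared tag to cancel. That works only if the tag affects both equally. GFP-Bgs1, however, reduces sliding and septation defects in pxl1Δ, whereas the parent has almost no misplacement to correct. A modest difference therefore probably understates what Pxl1 does.

Instead, examine both genotypes with and without the fusion, matching all other markers. Stain with Calcofluor White and calculate 100 × (L/2 − d)/L, where L is cell length and d is the distance from septum to nearer tip. Report the distribution and the share exceeding 10%, and tally single and multiple septa separately.

The untagged comparison supplies the effect size. Subtract it from the tagged comparison to estimate bias, with a confidence interval across replicates. A negative result signals suppression. This check matters because the evidence comes from one construct, and others may differ.

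When only tagged data exist, name the background and report a probable underestimate, without calling the role minor.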